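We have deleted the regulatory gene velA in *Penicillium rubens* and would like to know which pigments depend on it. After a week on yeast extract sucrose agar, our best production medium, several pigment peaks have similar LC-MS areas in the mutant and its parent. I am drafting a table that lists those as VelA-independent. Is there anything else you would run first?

Regrow both strains side by side on your current agar, Czapek yeast autolysate (CYA) agar and a minimal medium. Extract them identically and compare mutant with parent within each medium. Your best production medium may let pathways run without their regulator: *Aspergillus niger* needs LaeA for asperrubrol, atromentin and JBIR86 on CYA, but not on yeast extract sucrose. That may not carry over to VelA, which is why you need the pilot. Continue wherever the parent makes pigments that the mutant loses, and name the medium beside every verdict.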